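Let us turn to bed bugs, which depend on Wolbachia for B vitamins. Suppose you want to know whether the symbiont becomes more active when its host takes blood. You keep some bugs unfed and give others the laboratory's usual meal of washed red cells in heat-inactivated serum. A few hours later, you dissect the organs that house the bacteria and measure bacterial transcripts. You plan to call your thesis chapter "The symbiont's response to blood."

Before you use that title, remember that no sleeping person supplies heated serum. Heating is a treatment, and in tiger mosquitoes it can change host expression and erase a Wolbachia response. We cannot assume the same for bed bugs, so test it. Split each donor's fresh serum, heat half at 56°C for 30 minutes, and mix each half 1:1 with the same cells. Run both meals beside your unfed controls. Unheated versus unfed supports your title, and unheated versus heated reveals what preparation changed. Without that unheated group, your conclusion must name the heated meal.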